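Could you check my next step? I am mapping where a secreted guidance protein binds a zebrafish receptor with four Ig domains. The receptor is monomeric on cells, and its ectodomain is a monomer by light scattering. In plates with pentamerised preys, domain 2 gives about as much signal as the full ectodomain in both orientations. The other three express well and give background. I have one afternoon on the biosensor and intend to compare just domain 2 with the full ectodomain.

That is a sensible use of the afternoon. Confirming only the hits is risky when a homodimeric receptor has been cut up and its binding disappears, since the correct domain may be among the plate negatives. Your receptor has no dimer to lose, and its activity has survived in one fragment. Go ahead with ordinary confirmation by surface plasmon resonance.

1. Capture about 150 response units of biotinylated tag-only reference on a streptavidin chip, with molar equivalents of domain 2 and the full ectodomain.
2. Gel-filter the guidance protein immediately beforehand, using a monomeric form if possible.
3. Cover roughly 0.1 to 10 times the full ectodomain's KD, at 20 µl/min for equilibrium and 100 µl/min for kinetics.
4. Fit the corrected plateaus to R = Rmax × C / (KD + C), where C is the injected concentration, and compare dissociation rates too.
5. Check that duplicate injections overlay, and repeat later with new preparations.

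If binding is specific and saturable and the affinities are similar, assign the main site to domain 2.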